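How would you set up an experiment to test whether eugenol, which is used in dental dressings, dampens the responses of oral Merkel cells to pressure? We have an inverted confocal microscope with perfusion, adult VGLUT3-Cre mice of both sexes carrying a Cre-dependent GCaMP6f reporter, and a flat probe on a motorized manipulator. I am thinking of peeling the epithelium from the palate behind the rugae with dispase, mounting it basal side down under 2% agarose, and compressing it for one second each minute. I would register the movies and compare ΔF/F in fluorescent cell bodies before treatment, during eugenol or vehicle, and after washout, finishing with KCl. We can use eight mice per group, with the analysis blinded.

I would look hardest at how eugenol reaches the cells. Mounted basal side down, they face the glass, with the rest of the epithelium and the agarose between them and the bath. A molecule this size needs roughly fifteen minutes to diffuse through 1 mm of gel and an hour through 2 mm, compared with under a minute through 0.2 mm. The keratinized surface will add an uncertain delay and may retain eugenol. A short application could thus give a false negative, while slow washout could make real inhibition resemble rundown. A KCl response would offer limited reassurance, since potassium diffuses faster and is supplied in large excess.

Movement is the other effect large enough to matter. Merkel cells are about 10 µm across, and a confocal section may be only 2 µm thick, so a few micrometres of compression can change brightness as much as calcium does. Registration corrects sideways drift but cannot recover a cell that has left the plane. The glass should restrain this somewhat, and a real calcium signal should outlast the mechanical recoil.

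Other concerns seem smaller. A minute between presses is long relative to calcium recovery, and your vehicle group accounts for gradual fatigue. Peeling separates the cells from their afferents, and any labelled taste cells should be recognizable by their arrangement in buds. Eight mice per group is reasonable for a substantial effect, with the mouse as the unit of analysis.

I would keep your design, but cast the agarose against a 0.2 mm spacer with the tissue edges exposed to flow, allowing about twenty minutes each for treatment and washout. I would also open the pinhole to roughly a cell's depth and measure ΔF/F just after probe withdrawal, accepting only trials in which the cell's outline has returned to its resting position.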